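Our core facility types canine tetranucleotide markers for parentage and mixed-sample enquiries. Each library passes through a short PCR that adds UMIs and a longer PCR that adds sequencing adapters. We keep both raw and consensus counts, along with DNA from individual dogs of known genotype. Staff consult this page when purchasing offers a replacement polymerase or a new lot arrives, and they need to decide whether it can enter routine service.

Reads one repeat short arise when strands slip and realign during copying. Slips during barcoding can fill a UMI family and pass through consensus as apparent alleles.

1. Run the current and proposed barcoding reagents on the same reference dogs. Shared proofreading and binding domains do not ensure equal stutter, and SuperFi II may give about double that of Phusion Hot Start II.
2. Keep the adapter enzyme constant and optimize it later, because it can matter less despite its many cycles.
3. Record the fraction of reads assigned to STRs under routine conditions, because some polymerases perform poorly when enzyme and primers are scarce.
4. Divide n−1, n+1 and other errors separately by each locus's assigned reads, so that slippage is distinguished from substitution.
5. Recalculate after consensus, with a minimum of three reads per family. Expect stutter to fall to roughly a third while the relative gap remains.
6. Examine wrongly called families. Absence of the true sequence points to barcoding.
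7. Reset thresholds from these measurements for every enzyme or lot, because the rough figures above have limited support and may not hold for our markers.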